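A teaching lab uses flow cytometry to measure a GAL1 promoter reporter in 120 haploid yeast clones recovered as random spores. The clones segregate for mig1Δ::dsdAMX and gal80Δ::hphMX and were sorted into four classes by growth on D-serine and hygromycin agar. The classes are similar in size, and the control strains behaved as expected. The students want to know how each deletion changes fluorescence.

**Which class assignments are least secure?**

The MIG1 assignments are, because D-serine scoring can fail much more often than antibiotic scoring, mixing the groups being compared.

**Why don't the controls and class sizes settle it?**

Controls represent few backgrounds, and false positives can offset false negatives.

**What should the students do?**

They should test every measured clone, whether it grew on D-serine or not, with a PCR that distinguishes the cassette from intact MIG1, then regroup the fluorescence data. Counting mismatches gives their own error rate, since no general rate is established.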